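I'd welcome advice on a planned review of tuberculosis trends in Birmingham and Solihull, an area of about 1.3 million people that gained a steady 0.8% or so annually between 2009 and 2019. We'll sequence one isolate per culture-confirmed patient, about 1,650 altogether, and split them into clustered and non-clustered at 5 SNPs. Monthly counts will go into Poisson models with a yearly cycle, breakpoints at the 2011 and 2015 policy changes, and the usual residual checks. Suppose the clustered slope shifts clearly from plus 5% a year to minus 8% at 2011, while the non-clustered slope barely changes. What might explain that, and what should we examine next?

I'll follow a patient through to the count. They must be diagnosed locally, yield a culture, sequence successfully and have a sampled partner. Losses at culture or sequencing should affect both groups, so they fit a clustered-only change poorly. Steady population growth adds about 0.8 points to every slope and cancels from the 13-point change.

The partner step needs more thought. Patients diagnosed in 2009 may have sources from before sampling began, so clustered counts could climb artificially and then level off. But those patients don't vanish, because they land in the non-clustered group. If roughly 40% cluster, explaining the whole shift this way requires an opposite bend of roughly nine points there. Its absence argues against that explanation, although two years of baseline leave room for a partial contribution. Missing future partners mainly affects the final years.

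My likeliest reading is therefore a real fall in disease from local transmission, through better control or a large outbreak subsiding. Timing alone cannot credit the 2011 policy. I would next check that total counts also bend and that the non-clustered confidence interval excludes a mirror-image change. Then I would refit without the largest clusters, check sequencing coverage by year, and compare cluster growth and treatment delays before and after 2011.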